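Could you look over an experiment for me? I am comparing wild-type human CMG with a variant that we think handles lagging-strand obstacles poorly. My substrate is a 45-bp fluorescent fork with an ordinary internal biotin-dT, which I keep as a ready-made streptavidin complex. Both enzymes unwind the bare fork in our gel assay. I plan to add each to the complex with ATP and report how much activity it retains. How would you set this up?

Load each enzyme onto naked DNA before the obstacle goes on. Your ready-made complex may hinder loading enough to halve the yield, so a variant that loads poorly in cramped conditions could look defective in bypass.

Start with 50 nM enzyme, 5 nM fork and 0.1 mM ATPγS for two hours at 37°C. Next add excess traptavidin, trying 5–10 minutes and confirming saturation by gel shift. Then supply 2.5 mM ATP plus excess biotin. After ten minutes at 30°C, stop with 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, and run the samples unheated on a native gel.

I suggest traptavidin because streptavidin leaves ordinary biotin-dT in a duplex spontaneously, even though it stays on the unannealed oligo. Verify that your annealed fork keeps its protein through an enzyme-free mock reaction containing free biotin.

I cannot say how much the order will matter for your fork and enzymes. Give each enzyme both orders and an obstacle-free control, and calculate retained activity from the reactions in which CMG went first.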